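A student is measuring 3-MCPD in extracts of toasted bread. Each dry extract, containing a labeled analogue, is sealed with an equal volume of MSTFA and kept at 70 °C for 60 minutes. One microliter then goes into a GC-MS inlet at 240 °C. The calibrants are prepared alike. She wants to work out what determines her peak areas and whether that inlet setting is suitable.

Most people would keep the hot inlet, and here they would be right. Area is proportional to amount injected × fraction derivatized × fraction transferred. When silylation happens inside the liner, heat probably expels MSTFA early and shrinks the derivatized fraction, favoring about 100 °C, although reports are mixed and users should scan temperatures themselves. Her hour of heating has already brought that fraction to essentially one. Only transfer remains, and heat helps it. She should stay at 240 °C, calibrate on labeled ratios and verify with a spike at the reporting limit.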